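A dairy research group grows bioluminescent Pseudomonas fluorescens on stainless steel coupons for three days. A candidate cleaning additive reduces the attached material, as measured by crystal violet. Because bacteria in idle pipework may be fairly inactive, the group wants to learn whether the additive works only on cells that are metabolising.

**Why might 0.1% sodium azide mislead them?** Biofilm cells may remain responsive. Established Salmonella films can need roughly 6% (w/v) for two hours, a potentially lethal preparation.

**How should they choose a dose?** That figure may not transfer. They should test 0.5–10% on coupons, read luminescence every 15 minutes, and take the lowest dose that holds background throughout the assay.

**What would implicate active cells?** Azide alone preserves biomass, the additive fails while azide remains, and, crucially, dispersal resumes after washout.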